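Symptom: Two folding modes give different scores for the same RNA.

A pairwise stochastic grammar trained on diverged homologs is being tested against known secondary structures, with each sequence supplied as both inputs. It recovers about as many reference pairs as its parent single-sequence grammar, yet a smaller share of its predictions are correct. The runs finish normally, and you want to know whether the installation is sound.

Among diverged RNAs, conservation can be a clue to pairing, and a trained grammar can absorb that association. Two identical inputs present the clue at every position, so loops may get folded into stems. A correctly installed program can therefore lose some 7–10 points of positive predictive value (PPV) at constant sensitivity.

To diagnose this, confirm that both grammars were trained on the same structures. For each mode, compute sensitivity (correct/reference pairs), PPV (correct/predicted pairs), and sensitivity/PPV, which counts predictions per reference pair. A higher quotient with flat sensitivity means excess pairing. Suspect the implementation if sensitivity also drops substantially.

To fix it, supply a homolog of roughly 55–80% identity. Where only copies exist, switch to the parent grammar and reserve the doubled input for control runs.

The mechanism is a likely explanation with no direct test behind it, and the size may vary between models. Verify the fix by rescoring the same targets with diverged partners. Thermodynamic programs that ignore conservation, and models that adjust to evolutionary distance, may be unaffected.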